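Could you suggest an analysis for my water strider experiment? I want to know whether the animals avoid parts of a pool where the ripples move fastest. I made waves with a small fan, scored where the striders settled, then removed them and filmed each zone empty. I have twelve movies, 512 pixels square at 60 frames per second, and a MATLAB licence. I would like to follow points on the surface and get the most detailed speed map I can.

You will have to give up some detail to get believable speeds. With only ripples in view, Kanade-Lucas-Tomasi tracking can make big spurious hops at its default settings, probably because neighbouring waves look so similar. Resist reducing the window to sharpen your map.

First, roughly quadruple its width so that it covers many waves, and keep the search close with a single pyramid level:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

The 8-pixel tolerance is deliberate. Changing ripples seldom track back exactly, so a tight tolerance could cost you most of your trajectories.

Second, detect minimum-eigenvalue features on many frames, follow them 32 frames each way, and subtract successive positions to get velocities.

Third, play back one movie with the points marked and look for hops, since this recipe was tuned by eye on limited footage. Compare broad zones, and describe the result as apparent ripple motion.

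If you later track the striders themselves, return to a 31-pixel window, three levels and a 0.25-pixel tolerance.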